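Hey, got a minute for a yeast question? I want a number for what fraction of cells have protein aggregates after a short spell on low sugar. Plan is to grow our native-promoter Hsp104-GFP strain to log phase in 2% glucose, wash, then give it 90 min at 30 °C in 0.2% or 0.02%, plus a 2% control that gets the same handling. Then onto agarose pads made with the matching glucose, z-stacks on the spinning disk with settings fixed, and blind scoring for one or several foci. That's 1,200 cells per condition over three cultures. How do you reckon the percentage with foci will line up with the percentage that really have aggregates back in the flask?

I'd expect them to line up well. Hsp104 gathers on aggregated protein, so a cell with a focus is a cell with an aggregate, and your matched pads and z-stacks should capture what was in the flask.

The thing that could undo that is that low glucose induces the HSP104 promoter, so starved cells may carry more reporter. To inflate your count, though, the extra GFP would have to form spots by itself or reveal many that were invisible in the controls. Over 90 minutes, with translation slowed and new GFP needing time to mature, I'd roughly expect a rise of a few fold at most. Hsp104 stays soluble at those levels, and with nothing to bind it just brightens the whole cell. Unstressed cells also already have enough to mark their aggregates, and you're scoring distinct spots against each cell's own background.

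So the straightforward reading holds. Your percentage is a good estimate of the fraction with aggregates big enough to see, and a rise over the 2% control means more cells have them.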